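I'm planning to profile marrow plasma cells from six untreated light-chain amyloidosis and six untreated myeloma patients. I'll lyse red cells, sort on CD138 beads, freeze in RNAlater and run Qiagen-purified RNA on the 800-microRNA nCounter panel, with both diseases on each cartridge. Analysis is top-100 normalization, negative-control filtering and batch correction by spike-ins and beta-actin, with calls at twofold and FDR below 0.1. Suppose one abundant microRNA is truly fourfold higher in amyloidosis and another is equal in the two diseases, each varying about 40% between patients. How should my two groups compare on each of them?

The first microRNA should come out about fourfold higher in amyloidosis and very probably pass both thresholds. The second should be near a ratio of one and go uncalled.

With only six per group, I'd want to know whether assay noise could blur that distinction, so let me put rough numbers on it. Variation of 40% is a standard deviation of about 0.55 on the log2 scale, giving a standard error of about 0.32 for the difference between groups. Technical variation for a well-counted nCounter target is usually much smaller than that patient spread. Even adding 15% only takes the total from 40% to about 43%, because the variances add. Having both diseases on each cartridge also keeps cartridge effects from masquerading as disease effects.

A fourfold change is two log2 units, or about six standard errors. You would typically observe somewhere between 2.5-fold and sixfold, with little or no overlap between the groups and a p-value of the order of 0.0001. That should usually survive an FDR of 0.1 across the few hundred or fewer microRNAs left after filtering.

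For the equal microRNA, the patients should intermingle, with the group ratio usually between about 0.65 and 1.5. Reaching twofold by chance would take a deviation of about three standard errors, and it would still have to pass the FDR cutoff. Six per group is enough to tell these two cases apart.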